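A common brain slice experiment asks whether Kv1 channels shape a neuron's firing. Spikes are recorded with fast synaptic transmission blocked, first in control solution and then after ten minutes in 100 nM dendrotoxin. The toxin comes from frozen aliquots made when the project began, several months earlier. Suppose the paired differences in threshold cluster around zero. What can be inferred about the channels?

Let D be the threshold fall under full block and b the fraction blocked. Block can also depolarize the cell, inactivating sodium channels and raising threshold by S. Roughly,

observed fall = b × D − S + noise.

Adding cells shrinks only the noise. Zero could therefore mean small D, small b, or cancellation by S.

First secure b. Properly prepared frozen dendrotoxin may weaken within weeks, and as b approaches zero, any D disappears. For stock older than about four weeks, repeat with fresh toxin or show that the same batch, through the same tubing, lowers threshold in large deep cerebellar nuclear neurons. The age limit rests on thin evidence, so this direct test outranks it.

Next minimize S, because D may be only 1.5 to 4 mV. Inject steady current to restore the control interspike voltage, average at least 50 peak-aligned spikes per condition, and read threshold at 10 V/s.

Only now does the observed fall estimate D. Infer a minor somatic role if activity is demonstrated and the confidence intervals exclude meaningful effects.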